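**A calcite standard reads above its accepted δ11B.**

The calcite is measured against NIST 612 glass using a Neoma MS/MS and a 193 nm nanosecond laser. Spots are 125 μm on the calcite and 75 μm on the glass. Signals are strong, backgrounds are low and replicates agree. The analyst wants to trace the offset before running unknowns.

Suspect the unequal spots. On this instrument, a carbonate beam wider than the glass beam can push δ11B up, reversing the fall expected from plasma loading and older machines.

Rerun both materials at 75 μm with the same fluence, repetition rate and mode. If you need more signal, widen both together, staying within 10 μm of each other. Do not resize beams to balance ablated mass, even for fast-ablating pellets. Support for this effect is still limited, so confirm that the calcite returns to its accepted value instead of subtracting a fixed offset.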